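In widefield imaging of dorsal cortex in head-fixed mice, running changes fluorescence even without a calcium indicator. Through cleared, intact skull, calcium-insensitive GFP brightens quickly at running onset and then slowly dims. If you read a GCaMP trace from this preparation as pure calcium, you risk overstating early activation and reporting suppression that is not there.

The likely cause is changing absorption of light by blood, although tissue movement or other sources could contribute. A GFP control reveals the artifact either way.

Where possible, replace the dorsal skull with a glass window. This largely removes the fast artifact, so a large, fast GCaMP rise under glass can be read as mainly calcium. The slow decline persists under glass, even with GFP restricted to layer 5 neurons, so expect it in both preparations.

The artifact's share of a GCaMP response is not established, so measure it on your setup. Start with two or three GFP-only mice, matching the preparation, expression pattern, optics and running behavior of your GCaMP mice. Repeat any drug treatment in them, because drugs can alter the artifact. Process both groups identically, and plot running-onset averages by region before and after your usual correction. Include this check if you use a 405 nm reference, which may leave the artifact in place, though the evidence for that failure is thin.

If the corrected GFP traces are flat or much smaller than your calcium response, both early and late, keep your method. If they are comparable, withhold claims about that time window from fluorescence alone. The first correction to try is then one calibrated on GFP data and tested on held-out GFP mice. Subtracting the GFP average from the GCaMP average gives only an approximate calcium response, because brightness and background differ between groups. Two-photon imaging of cell bodies is one way to confirm a key result, and firing recorded with electrodes needs no GFP control.

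With thinned skull, red indicators or freely moving mice, run the same check using a calcium-insensitive fluorophore of matching color.

Plan matched GFP mice into the experiment from the start, and attribute a running-onset response to calcium where it clearly exceeds theirs.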